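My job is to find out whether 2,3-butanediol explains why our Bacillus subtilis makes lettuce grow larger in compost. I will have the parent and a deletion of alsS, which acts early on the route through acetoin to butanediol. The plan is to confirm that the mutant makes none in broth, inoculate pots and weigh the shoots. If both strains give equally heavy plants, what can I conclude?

I couldn't dismiss butanediol. The mutant keeps BdhA, which reduces acetoin, and compost microbes might supply acetoin. GacA-deficient Pseudomonas protegens makes its antibiotic DAPG from a fed intermediate despite an early deletion, but my pathway needs its own check.

I'll delete bdhA in frame in the same parent and compare all three strains in compost. I'll also feed them non-inhibitory acetoin in culture, with solvent and acetoin-only controls, measuring butanediol and growth promotion. If feeding restores production, the alsS mutant cannot exclude butanediol. Until the bdhA pots are weighed, I'll record its role as unresolved.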